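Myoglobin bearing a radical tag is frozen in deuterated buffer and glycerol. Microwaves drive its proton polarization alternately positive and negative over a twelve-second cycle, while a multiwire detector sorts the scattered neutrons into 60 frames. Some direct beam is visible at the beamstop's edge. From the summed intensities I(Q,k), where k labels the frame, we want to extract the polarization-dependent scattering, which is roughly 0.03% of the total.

Write I(Q,k) = B(Q) + s(Q,k) + d(Q,k), for static scattering, signal and frame-locked detector modulation. The last can reach about 7 × 10⁻⁴ per pixel. Its phase shifts between rows, so broad illumination largely cancels it, but beam spots retain it and feed it along wires into low Q.

Subtracting the cycle mean eliminates B, leaving Z = Δs + Δd. An identically cycled and framed solvent blank, on the same scale, gives Δd if the detector is stable. Therefore Δs = Z(sample) − Z(blank).

Do not normalize by a spot, because its modulation only mimics changing transmission and would contaminate every Q.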